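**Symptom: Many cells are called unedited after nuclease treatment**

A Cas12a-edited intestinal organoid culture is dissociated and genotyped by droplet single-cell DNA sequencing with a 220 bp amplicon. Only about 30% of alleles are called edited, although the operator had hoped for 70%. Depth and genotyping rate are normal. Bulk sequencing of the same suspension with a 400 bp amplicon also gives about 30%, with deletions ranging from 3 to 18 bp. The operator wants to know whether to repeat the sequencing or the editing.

**Cause:** Unedited calls arise when the reads sharing a cell's barcode match the reference, either because the cell is unedited or because an edited allele went undetected. The latter is a concern when deletions exceed about 40 bp in a short amplicon, since these can be missed even with their primer sites preserved.

Here the bulk deletions stop at 18 bp. The smallest single-cell product is therefore 202 bp, within the normal panel range, and the two assays agree. Accept the result as low editing, without adjusting it or changing the panel.

**Action:** Repeat the editing.

1. Check the quality and concentration of the guide and nuclease.
2. Check delivery efficiency and cell viability, and include a guide known to work in these organoids.
3. If that control edits well, try another guide for the target. If it edits poorly, optimize delivery.
4. Confirm the improvement by bulk sequencing before paying for another droplet run. Review the deletion sizes again if the guide changes, because each guide has its own repair pattern.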